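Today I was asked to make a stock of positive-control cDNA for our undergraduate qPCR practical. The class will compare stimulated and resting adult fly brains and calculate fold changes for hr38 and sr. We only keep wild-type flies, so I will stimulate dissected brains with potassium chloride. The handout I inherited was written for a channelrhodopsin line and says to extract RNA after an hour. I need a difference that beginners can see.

I must lengthen the incubation to 90 minutes. The handout's hour belongs to light-driven firing, and these genes come up more slowly under KCl.

What would an hour give the class? The cycle shift is log2(fold change). Roughly 2.5-fold for hr38 means 1.3 cycles, and 1.5-fold for sr means 0.6. Beginners' pipetting could swallow either, and most of what had risen by then would be stress transcripts.

So I'll bring the saline to 85 mM KCl, cut NaCl by the amount added to keep the osmolarity, leave the brains in throughout, and lyse straight away. The resting sample should sit equally long in ordinary saline. I'll also lyse some fresh brains to see what incubation itself does.

I shouldn't assume that 90 minutes is the peak, because the evidence is thin. If I can dissect enough, I'll pilot 60, 90 and 120 minutes, and take the first point where hr38 stands well clear of controls and heat-shock transcripts no longer dominate. Then I'll make the big batch.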